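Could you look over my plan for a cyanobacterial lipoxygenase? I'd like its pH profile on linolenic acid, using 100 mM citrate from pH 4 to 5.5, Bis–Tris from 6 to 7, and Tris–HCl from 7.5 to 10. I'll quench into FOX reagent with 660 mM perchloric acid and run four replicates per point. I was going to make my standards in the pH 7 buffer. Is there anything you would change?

The usual single curve assumes that strong acid erases the differences between buffers, and it doesn't. Cumene hydroperoxide responds differently across your three buffers and their pH values, even at 660 mM. At 440 mM, its signal in Tris is about twofold higher at pH 10 than at pH 8. Within a buffer, this tends to flatter the higher pH and can shift your peak. All four replicates would share the bias.

Your product needs its own test, so begin there. Freshly dilute linolenic acid hydroperoxide to one concentration in every buffer at every pH, in triplicate, aiming for a strong signal within the linear range. Develop everything with one reagent batch, subtract the corresponding buffer blanks, and compare with pH 7. Watch the Tris series especially closely.

Any condition that agrees within your acceptable error can use the pH 7 curve. For the others, what I would try first is a dedicated standard series in the same buffer batch, concentration and pH as the reaction. Fit each linear region, convert each sample with its matching fit, and then draw the profile.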